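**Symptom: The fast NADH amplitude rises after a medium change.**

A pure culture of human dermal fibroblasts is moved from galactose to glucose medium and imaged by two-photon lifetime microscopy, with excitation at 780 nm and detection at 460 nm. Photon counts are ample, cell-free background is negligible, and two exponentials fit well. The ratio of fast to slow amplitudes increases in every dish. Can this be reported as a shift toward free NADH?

Yes. That reading becomes unsafe in keratin-rich cells, where keratin's roughly 1.5 ns fluorescence passes for bound NADH, especially with excitation at about 780 nm or above. Such cells call for 720–750 nm excitation, a wavelength sweep, and keratin controls. These cultures, however, are fibroblasts, which build their intermediate filaments from vimentin and lack keratin, so the usual analysis applies. Assign the fast amplitude a₁ to free NADH and the slow amplitude a₂ to bound NADH, compare a₁/a₂ across independent cultures, and report the shift.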